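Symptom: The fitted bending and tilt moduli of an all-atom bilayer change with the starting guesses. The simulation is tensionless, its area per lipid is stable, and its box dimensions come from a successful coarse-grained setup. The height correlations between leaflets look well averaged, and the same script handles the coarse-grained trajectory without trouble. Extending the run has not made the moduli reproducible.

Resize the box for the production force field before buying more simulation time. For CHARMM36 DPPC, use at least 1,500 lipids, or about 1,800 with microsecond-scale sampling when aiming for 5% precision.

The likely cause is a shortage of usable wavevectors. Leaflets stop moving together near a wavevector qd, which for DPPC is roughly 25% lower in CHARMM36 than in MARTINI (0.82 versus 1.1 nm⁻¹). Only a wider box adds points below it.

1. Calculate L = √(Na/2) for N total lipids of area a.
2. List q = (2π/L)√(i² + j²) for integer i and j. Require four or more distinct nonzero magnitudes below 0.9qd.
3. Fourier transform both phosphorus surfaces and form C(q) = Re⟨h₊(q)h₋(q)*⟩.
4. Fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴] for the bending modulus κ, tilt modulus κθ and qd together.
5. Repeat the count with the fitted qd, and vary the range to test stability.

These sizes rest on one lipid and force field, so recheck qd for any other system.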